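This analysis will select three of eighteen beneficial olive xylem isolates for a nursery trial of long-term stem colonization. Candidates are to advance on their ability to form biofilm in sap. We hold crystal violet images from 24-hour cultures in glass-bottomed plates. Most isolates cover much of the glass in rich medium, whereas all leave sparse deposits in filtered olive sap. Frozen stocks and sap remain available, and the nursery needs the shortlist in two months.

The obvious analysis would rank the existing sap values and advance the top three. That could discard good candidates, because bare glass lacks the cellulose-rich wall they would meet in a stem. A wall-like coating can raise coverage in sap around sixfold, enough to reorder the list if isolates respond unequally. We will therefore test the surface before ranking.

1. We will dissolve sodium carboxymethyl cellulose at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. After 15 minutes with one molar equivalent of DMTMM, we will add 0.7 equivalents of dopamine hydrochloride and stir for a day in darkness at room temperature.

2. The product will be dialyzed against 1% NaCl for two days and water for three, freeze-dried, and stored at −20°C. Absorbance at 280 nm against standards should indicate about 2.5 dopamine groups per 100 glucose units.

3. Glass wells will receive 0, 5, 10 or 20 mg/mL aqueous conjugate with 20 µL of 1 M NaOH per mL. After a night at 37°C and three rinses, spare wells will be checked with Calcofluor White.

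4. Isolates will start at OD600 0.1 in sap and rich medium and grow for 24 hours at 28°C. Growth readings will help distinguish starvation from poor attachment. Each combination will have a cell-free blank, since the coating may retain stain.

5. Emptied wells will receive 1% crystal violet for 25 minutes and three washes. We will divide stained area by total area in at least ten fields per condition, repeating with independent cultures.

6. We will choose the coating that best separates cultures from blanks and rank isolates by their blank-corrected sap coverage on it.

The coating has little validation and may act through wettability or dopamine. We will report bare and coated rankings together, and the nursery trial will test actual colonization.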